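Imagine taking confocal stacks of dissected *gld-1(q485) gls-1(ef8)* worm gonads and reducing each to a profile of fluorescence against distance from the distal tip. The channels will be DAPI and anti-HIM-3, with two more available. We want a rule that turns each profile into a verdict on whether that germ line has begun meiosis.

A HIM-3 profile rises only if cells enter meiosis and also stain for HIM-3. A flat profile therefore implies no entry only if entering cells reliably stain. In this genotype they do not, so entry and a block both give flat profiles.

The rule needs signals that differ between those states. On entry, nucleoplasmic REC-8 drops, nuclei become crescents and phosphorylated SUN-1 is abundant. Assign the spare channels to those two proteins and read shape from DAPI. Declare entry where reduced REC-8, crescents and a zone of phospho-SUN-1 coincide, disregarding single positive nuclei.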